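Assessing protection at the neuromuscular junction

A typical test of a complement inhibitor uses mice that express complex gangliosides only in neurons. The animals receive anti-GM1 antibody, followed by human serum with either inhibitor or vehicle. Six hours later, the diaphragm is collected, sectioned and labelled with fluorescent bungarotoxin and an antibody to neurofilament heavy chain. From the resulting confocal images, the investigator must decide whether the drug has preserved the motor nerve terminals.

Neurofilament can fragment at this stage of injury while remaining in place and staining brightly. Intensity measurements and counts of positive endplates therefore record damaged terminals as preserved, which can conceal a drug's entire benefit.

Judge continuity instead. Working blind to treatment, select at least 100 endplates per mouse by bungarotoxin alone. Class each terminal as normal (continuous branches), fragmented (disconnected pieces) or absent. Compare groups using each mouse's percentage of normal terminals, counting both other classes as injured. Because fragmentation is not universal, check pilot tissue for it first.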